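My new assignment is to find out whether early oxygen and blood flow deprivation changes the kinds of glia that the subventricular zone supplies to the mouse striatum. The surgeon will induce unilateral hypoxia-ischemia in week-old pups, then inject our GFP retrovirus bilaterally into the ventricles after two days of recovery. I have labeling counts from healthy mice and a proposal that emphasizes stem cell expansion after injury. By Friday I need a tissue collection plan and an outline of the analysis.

I should start from what the virus can infect that day. It needs accessible, dividing cells, and most of those are progenitors that the insult kills readily. Stem cells resist it and expand, but they are a small minority. I therefore expect fewer GFP cells on the injured side, and the healthy counts would leave me undersampled. The evidence is thin and comes from rats injected at one time point, so I will measure the deficit myself.

1. I will harvest a pilot 48 hours after injection, while most labeled cells are still in the subventricular zone, and calculate R = injured count / contralateral count. I will budget roughly 1/R times as much injured tissue, which means double if R is one half.

2. I will measure R again at the endpoint. A low initial value suggests fewer founders or very early death, and a subsequent drop suggests weaker survival or expansion. Counting dividing cells in littermates on injection day and staining for apoptosis afterward will help separate these.

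3. I will add hypoxia-only shams to see whether the contralateral hemisphere makes a fair baseline.

4. After about three weeks, I will classify cells using GFAP for astrocytes and GST-pi for oligodendrocytes. Weakly stained and double-negative cells get their own categories, since they may be immature.

5. I will present every fate as both a fraction and a count. The ratio of counts is R × (injured fraction / contralateral fraction), using the endpoint striatal R. This matters most for the conclusion. If only half as many cells carry label, a fate must double its share just to break even.

6. Before writing that cells changed fate, I will ask whether death removed particular founders before infection or particular descendants later. Either could change the mixture while every survivor followed its normal course.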